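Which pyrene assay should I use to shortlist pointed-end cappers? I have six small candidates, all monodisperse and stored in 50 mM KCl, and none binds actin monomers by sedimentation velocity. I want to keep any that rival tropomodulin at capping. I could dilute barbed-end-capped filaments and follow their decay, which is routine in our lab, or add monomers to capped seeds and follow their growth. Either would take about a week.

Best answer: Many people would avoid the growth assay for fear of monomer sequestration, but your sedimentation data dispose of that.

You are treating a forward reaction and its reverse as alternative ways of reading one property. That works only if an inhibitor impedes both at similar doses, and nothing guarantees it. When the doses differ, a screen selects for whichever activity it happens to watch.

Tropomodulin encourages the assumption because it does both half-maximally at around 0.1 to 0.2 µM. Your positive control would therefore look fine in a decay screen even while you were discarding a candidate that blocks addition superbly.

Such proteins exist. In one family, at least in vitro, slowing subunit loss takes roughly 100 to 250 times as much protein as inhibiting growth, enough to turn an apparent 60-fold disadvantage against tropomodulin into a lead. They might obstruct incoming monomers without anchoring the last subunits, or prefer the nucleotide state of growing ends, but neither idea is established. Your six may or may not resemble them.

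Choose growth first. Incubate each candidate with seeds (0.8 µM F-actin, 8 nM capping protein), add 2 µM monomeric actin with 8% pyrene label, and divide the initial slope by that of a candidate-free control. Titrate from low nanomolar to micromolar until you have points on both sides of the midpoint, with tropomodulin alongside. Check the high doses for nucleation, because new barbed ends could hide inhibition. Shortlist on those curves, then measure depolymerization separately to learn which candidates also protect shrinking ends, without calling that second midpoint an affinity.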